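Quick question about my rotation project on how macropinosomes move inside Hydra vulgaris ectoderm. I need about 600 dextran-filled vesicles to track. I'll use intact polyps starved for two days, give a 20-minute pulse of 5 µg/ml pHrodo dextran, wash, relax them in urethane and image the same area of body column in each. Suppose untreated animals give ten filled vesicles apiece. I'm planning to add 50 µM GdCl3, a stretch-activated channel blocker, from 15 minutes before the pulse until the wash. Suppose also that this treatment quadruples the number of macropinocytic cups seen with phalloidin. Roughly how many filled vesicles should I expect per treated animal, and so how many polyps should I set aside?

The tempting arithmetic is four times ten, giving forty vesicles per animal and fifteen polyps. It assumes that each extra cup closes as quickly and successfully as an untreated one. Phalloidin gives you a snapshot, though, and the number of cups present is their formation rate multiplied by their lifetime. Cups that linger four times longer would produce the same picture with no extra vesicles.

There is a reasonable case for the full gain. If stretch-activated channels normally restrain cup formation, blocking them should start more cups. But gadolinium is not selective. It blocks other calcium entry routes and binds anionic phospholipids, stiffening membranes, so it could hinder the constriction and scission that seal a cup. It is also present throughout your pulse. Stalled cups that close after the wash would take in clean medium and remain invisible. Increased initiation and poorer completion could easily occur together, so I would not count on the multiplier.

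The other concerns carry less weight. pHrodo needs acidification, so the newest vesicles will be dim, but washing and mounting allow some maturation, and your baseline of ten already includes that loss. Starvation, urethane and the imaged area are likewise shared with the baseline. Precipitation of gadolinium by the medium cannot have removed all its activity, given the change in cups.

The costs of error are also uneven. At ten vesicles each, fifteen polyps would supply only 150, whereas sixty would supply your 600. Spare polyps cost little, while a shortfall means another round of starvation and imaging.

Plan on roughly ten filled vesicles per treated animal and set aside about seventy polyps, sixty for the target and ten for handling losses. Stop imaging when you reach 600. Ten is a cautious estimate and the true yield could well be higher, but I am fairly confident that forty is too optimistic to budget on, given the risk that the extra cups close slowly or fail.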